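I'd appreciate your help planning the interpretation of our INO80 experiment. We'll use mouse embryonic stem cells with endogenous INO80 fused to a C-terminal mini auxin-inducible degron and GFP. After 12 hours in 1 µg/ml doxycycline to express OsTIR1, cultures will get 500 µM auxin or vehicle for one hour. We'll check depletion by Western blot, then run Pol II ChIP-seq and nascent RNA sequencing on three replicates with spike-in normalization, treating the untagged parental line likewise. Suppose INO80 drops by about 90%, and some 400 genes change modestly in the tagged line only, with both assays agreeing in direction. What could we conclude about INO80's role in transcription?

One hour of auxin leaves little time for altered transcripts to change protein levels and drive a second wave of regulation, so the nascent RNA changes should mostly be immediate consequences of losing INO80. Agreement with Pol II occupancy supports a real transcriptional change, and the spike-ins let you detect a global shift that ordinary normalization would hide.

Auxin at 500 µM or doxycycline could affect some genes independently. However, both arms receive doxycycline, and the parental line receives auxin without showing these changes, so neither treatment is a good explanation. The remaining 10% of INO80 may retain some function, which means unchanged genes are not proven independent of it.

Provided the genes pass a comparison of the auxin response between lines with false discovery control, you could conclude that INO80 makes a rapid, probably direct and modest contribution to transcription at about 400 genes. It normally promotes transcription of those that fall after depletion and restrains those that rise.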